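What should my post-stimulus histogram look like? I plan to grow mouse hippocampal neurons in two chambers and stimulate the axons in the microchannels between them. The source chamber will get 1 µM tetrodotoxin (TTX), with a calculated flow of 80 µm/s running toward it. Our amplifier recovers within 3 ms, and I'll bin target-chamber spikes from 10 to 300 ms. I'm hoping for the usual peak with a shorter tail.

Most people would ask about stimulus artefact, but your amplifier recovers well before your first bin. Look instead at how much is riding on a calculated barrier. You have an inhibitor on one side, a process it can abolish on the other, and a model saying that they never meet. If the real passage differs from the modelled one, the experiment can switch off its own input.

Your passages are packed with axons, and those axons have to fire for anything to appear in the histogram. With TTX in the source chamber, expect only about one response in ten to survive, even at that nominal flow. The probable explanation is that some TTX gets to the stimulated stretch, though the evidence is indirect and the size is approximate. You would see a nearly flat histogram from a network with normal spontaneous firing, and might decide that the usual peak was mostly an echo from the source.

To get a meaningful histogram, leave out TTX and put 50 µM CPP and 50 µM CNQX in the source chamber. They stop bursts by blocking glutamate receptors, so a trace in the channels leaves conduction intact. Hold the target medium about 2 mm higher, wait 20 minutes, and compare with a pre-drug train. Expect source responses to vanish and target spike counts to hold, perhaps with a slightly earlier peak.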